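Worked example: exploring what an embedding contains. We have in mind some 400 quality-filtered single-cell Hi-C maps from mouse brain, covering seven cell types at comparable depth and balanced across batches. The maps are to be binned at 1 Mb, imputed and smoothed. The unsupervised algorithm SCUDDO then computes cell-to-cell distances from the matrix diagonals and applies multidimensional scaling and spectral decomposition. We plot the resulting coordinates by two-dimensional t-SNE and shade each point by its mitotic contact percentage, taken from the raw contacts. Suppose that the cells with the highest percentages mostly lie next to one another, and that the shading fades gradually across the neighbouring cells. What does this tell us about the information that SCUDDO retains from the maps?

Let's draw two paths from each contact map. Along one, we impute, smooth, run SCUDDO and get a position on the plot. Along the other, we calculate a percentage from the raw contacts and get a shade. The algorithm never receives the shades as labels, so agreement between position and shade means that something related to that percentage survived the processing.

Could t-SNE have made the pattern? It can exaggerate gaps, split a continuum into islands and distort distances between groups. But it works by keeping nearby points together, and it sees only the SCUDDO coordinates. If those held no information about the percentage, t-SNE would have to gather the high values and arrange a gradual fade around them by accident. With some 400 cells, that is very unlikely. Our observation concerns local neighbourhoods, which are what t-SNE preserves best. A technical gradient is also a poor explanation, given comparable depth and balanced batches.

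Next, we should ask what the shade measures. Mitotic contact percentage is conventionally the share of contacts spanning roughly 2–12 Mb. At 1 Mb resolution, those lie on the near diagonals that SCUDDO reads, so there is a natural route for the information to get through. However, most brain cells are not dividing, and cell types can differ in their contact-distance profiles. The gradient could therefore partly follow cell type or chromatin compaction. That affects its biological label, while leaving the evidence for retention intact.

So we can conclude that SCUDDO retains information about the contact-distance structure captured by mitotic contact percentage, despite binning, imputation, smoothing and dimension reduction. Cells with similar values tend to be neighbours, and the fade suggests that the information is graded. We should describe it in those terms, without taking the high-scoring cells to be necessarily in mitosis or reading the plotted distances quantitatively.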